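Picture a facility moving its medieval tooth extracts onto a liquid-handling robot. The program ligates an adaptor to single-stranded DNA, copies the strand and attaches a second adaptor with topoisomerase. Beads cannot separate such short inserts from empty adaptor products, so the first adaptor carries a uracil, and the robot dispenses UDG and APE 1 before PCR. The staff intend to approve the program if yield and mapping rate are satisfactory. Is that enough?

It isn't, because both can look fine while the 3′ C-to-T signal vanishes. UDG attacks the teeth's deaminated cytosines as well as the adaptor. You might object that we've already made a copy. But topoisomerase joins the second adaptor to the original strand, and the copy is finished only after digestion. A robot doesn't change that order.

So change two things. Take both enzymes off the deck, and replace the uracil near the first adaptor's 5′ end with a dSpacer, a stable abasic analogue that suppresses dimers. Order that adaptor short, 5′-phosphorylated and HPLC-purified. Then ligate, copy with Taq, attach the second adaptor and purify. Hold the PCR mix at 72°C for five minutes before denaturing to fill the nick, and amplify with a uracil-tolerant polymerase.

Reserve wells for a blank and a dilution series, since dSpacer controls dimers less well at very low input. The evidence here is narrow, so let shallow sequencing decide approval. Plot each end separately, and look for C-to-T climbing at both.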